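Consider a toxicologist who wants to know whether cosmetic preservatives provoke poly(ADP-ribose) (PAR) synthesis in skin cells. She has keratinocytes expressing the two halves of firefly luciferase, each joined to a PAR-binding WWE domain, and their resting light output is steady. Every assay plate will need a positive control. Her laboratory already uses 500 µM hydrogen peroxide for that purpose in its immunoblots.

A positive control must suit the detector, and her blot dose is probably about ten times too high. With a 30-minute exposure, this type of reporter brightens from roughly 12.5 to 50 µM peroxide. Stronger treatment suppresses luminescence even while PAR persists, so a functional assay can appear unresponsive.

She should therefore expose the cells for 30 minutes to vehicle or a doubling series from about 3 to 200 µM. She then substitutes medium containing 150 µg/mL D-luciferin and measures four minutes later. Keratinocytes whose N-terminal reporter half carries the nonbinding WWE mutation R163A receive identical treatment. For each line, fold change equals the treated mean divided by the vehicle mean.

The right control dose lies on the sensor's ascending limb, where the mutant remains flat. The mutant also safeguards the preservative tests, since a compound that dims both lines is interfering with the readout.

The quoted window derives from a single osteosarcoma line, so her own curve must decide the dose for keratinocytes.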